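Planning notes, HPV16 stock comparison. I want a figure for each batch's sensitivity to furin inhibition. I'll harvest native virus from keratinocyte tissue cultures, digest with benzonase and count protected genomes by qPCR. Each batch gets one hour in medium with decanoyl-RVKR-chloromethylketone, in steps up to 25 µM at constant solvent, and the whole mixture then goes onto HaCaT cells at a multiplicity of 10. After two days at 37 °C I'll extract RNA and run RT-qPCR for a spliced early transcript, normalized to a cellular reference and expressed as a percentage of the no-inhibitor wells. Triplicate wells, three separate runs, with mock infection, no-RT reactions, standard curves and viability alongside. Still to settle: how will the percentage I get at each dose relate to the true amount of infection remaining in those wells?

The first thing I'd consider is whether a multiplicity of 10 saturates the assay. If that meant ten infectious units per cell and each cell's output were capped, you could block most entry and see little change. But your multiplicity counts protected genomes, and only a small fraction of papillomavirus particles deliver a transcribing genome to the nucleus. You are also measuring transcript quantity, so two successful genomes in one cell can contribute more than one. Serious compression would need a large share of cells to be multiply infected and near an expression ceiling, which is unlikely at this input after two days.

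Next is whether anything other than new infection could supply the signal. Input viral DNA shouldn't register in a splice-specific assay, and your no-RT reactions check that. Spliced RNA from the producer tissue could in principle create a false resistant floor, but benzonase digests RNA as well as DNA, and any survivor would have to persist through two days in culture. It should be negligible beside fresh transcription.

Finally, the inhibitor stays on the cells and affects host convertase substrates, so it could alter transcript output per infection. To matter, that would have to be a substantial, selective effect on viral expression that escaped both the viability measurement and reference normalization. There is no particular reason to expect one here. Decay of the inhibitor may permit some late entry, but that is real infection and affects apparent potency rather than the validity of the readout.

Your percentage should therefore track the remaining infection approximately one to one: a reading of 30% means roughly 30% of the infection in that batch's no-inhibitor wells, provided it lies within your quantifiable range. Differences in baseline infectivity largely cancel through that normalization, so you can compare the batch curves as planned, reporting any plateau alongside the half-effect concentration.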